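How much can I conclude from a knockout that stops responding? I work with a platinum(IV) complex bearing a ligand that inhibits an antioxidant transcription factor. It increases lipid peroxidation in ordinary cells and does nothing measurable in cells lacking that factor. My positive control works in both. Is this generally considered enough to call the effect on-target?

A Pt(IV) response depends on the cell reducing the complex, and antioxidant transcription factors help supply the reductants. Deleting one could therefore remove the target and slow drug release together. Your positive control shows only assay headroom, and a raised knockout baseline would not separate these explanations either.

Run vehicle, prodrug, free cisplatin, ligand, and cisplatin plus ligand in both genotypes at matched doses and several times. Cisplatin needs no reduction, so if it works where the prodrug fails, suspect entry or activation.

Then decide by direct measurement. Use total cellular platinum for uptake, and LC-MS of intact complex and liberated ligand for release. Less release at equal uptake indicates impaired activation. When both match, the missing response supports target dependence. Until then, report just the observation.

A glutathione assay cannot substitute, whether it reads low or normal, because protein cysteines may reduce your compound. Reports on glutathione dependence conflict, so this concern may not apply everywhere. Test your compound by measuring uptake and release in parental cells depleted with buthionine sulfoximine.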